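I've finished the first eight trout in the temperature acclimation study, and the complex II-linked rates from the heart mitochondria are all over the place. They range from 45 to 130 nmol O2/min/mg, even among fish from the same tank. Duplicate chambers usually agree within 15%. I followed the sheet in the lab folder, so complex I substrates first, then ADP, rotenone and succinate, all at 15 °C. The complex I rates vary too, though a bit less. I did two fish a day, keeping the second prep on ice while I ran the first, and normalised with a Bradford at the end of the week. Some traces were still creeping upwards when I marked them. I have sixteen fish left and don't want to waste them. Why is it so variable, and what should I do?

Since duplicates agree, I'd suspect differences between preps, especially time on ice, followed by early marking and the delayed Bradford. Check these before using more fish.

- Compare first and second fish each day. If the second is consistently lower, stagger the preps so that each waits equally.
- Re-mark traces at true plateaus and flag those still rising. Complex II activates slowly at 15 °C, so allow 10 to 15 minutes after 10 mM succinate.
- Repeat the Bradford on well-mixed aliquots with a buffer blank, especially if it contains BSA.

If the complex II to complex I ratio is much steadier than either rate, prep quality or normalisation is responsible, so add a cytochrome c test and normalise to citrate synthase. Twofold differences between fish can be real, so balance acclimation groups across days and run order.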